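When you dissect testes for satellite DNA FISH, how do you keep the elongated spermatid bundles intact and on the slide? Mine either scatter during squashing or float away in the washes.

I'd skip the squash and let the bundles settle onto a coated slide. Scattering usually comes from sideways coverslip movement or too much liquid, while losses in the washes usually mean poor adhesion.

Assuming these are Drosophila, dissect males one to three days old in PBS and move two or three pairs of testes into about 10 µl on a fresh poly-L-lysine slide. Remove fat and accessory glands, and keep detergent and BSA out of this drop because they prevent sticking. Nick each testis with a tungsten needle and ease the sheath away so the bundles slide out together. Let them settle for a few minutes without drying, then fix in 4% formaldehyde for 10 minutes. Rinse gently, dehydrate through 70%, 90% and 100% ethanol, and air dry completely, which does much of the anchoring.

If you need flatter nuclei, fix for about four minutes in 45% acetic acid with 2% formaldehyde on a siliconized coverslip. Lower the slide onto it, hold one corner through filter paper and press lightly straight down. Freeze in liquid nitrogen, flick off the coverslip before it thaws, and go straight into cold ethanol before drying. The acid will cost you GFP and some epitopes.

Wash in Coplin jars without shaking, and let the hybridization coverslip float off in 2× SSC. Check one slide by phase contrast after each step. Tissue left on the squash coverslip points to poor siliconizing or thawing, whereas later loss points to the coating or drying.

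If they still won't stay, switch to whole mounts, which preserve bundles best. Fix for 30 minutes, permeabilize, treat with RNase A and step into 50% formamide in 2× SSC with Tween. Add oligo probes in hybridization buffer, denature at about 91 °C for two minutes and hybridize overnight at 37 °C, or cooler for AT-rich probes. Mount with spacers and look near the basal end, where the elongated nuclei cluster.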